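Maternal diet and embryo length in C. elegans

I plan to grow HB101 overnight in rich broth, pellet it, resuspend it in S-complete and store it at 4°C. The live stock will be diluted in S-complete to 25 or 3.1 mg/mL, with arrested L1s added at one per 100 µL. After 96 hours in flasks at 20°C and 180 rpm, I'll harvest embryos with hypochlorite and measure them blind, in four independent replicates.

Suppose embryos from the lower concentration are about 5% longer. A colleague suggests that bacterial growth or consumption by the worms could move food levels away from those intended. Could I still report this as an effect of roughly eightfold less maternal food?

Yes. Provided the difference is consistent across your four replicates, you could report that mothers given roughly eightfold less food produced embryos about 5% longer.

For bacterial growth to erode that contrast, the dilute culture would have to gain milligrams of biomass per millilitre. S-complete is essentially a buffered salt solution with trace metals and cholesterol, and offers E. coli very little usable carbon. Pelleting removes nearly all the broth, and what remains is largely spent and is diluted along with the cells. The bacteria will stay alive, but they have little to grow on.

Consumption is limited by your very low worm density. At one worm per 100 µL, each animal has 310 µg of bacteria at the lower concentration and 2,500 µg at the higher. An adult weighs only a few micrograms, and as a rough estimate it will eat a few tens of micrograms of wet bacteria over 96 hours, mostly towards the end. Taking 30 µg per worm, the lower concentration would fall by about 10%, to 2.8 mg/mL, and the higher by about 1%, to 24.7 mg/mL. Progeny hatch only in the last day or so, and although they add some consumption, they are still small larvae at harvest. The ratio would thus drift from about eightfold to perhaps nine- or tenfold, slightly widening the contrast while leaving most of the food uneaten in both flasks.

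State 25 and 3.1 mg/mL as the starting concentrations, and give the length difference with its confidence interval, using the four independent cultures per condition as the units of replication.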